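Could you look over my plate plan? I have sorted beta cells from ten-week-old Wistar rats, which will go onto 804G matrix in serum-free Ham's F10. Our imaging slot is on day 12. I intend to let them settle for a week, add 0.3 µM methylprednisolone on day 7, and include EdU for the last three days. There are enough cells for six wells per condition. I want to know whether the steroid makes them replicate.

Keep the imaging slot, but move the first dose to day 1. In these cultures, the proliferative response to glucocorticoids can be gone by day 6 even though nearly every cell is alive. A flat result after a week of settling would leave your question unanswered. Early, continuous exposure keeps recruiting cells for about two weeks, so the effect will still be there on day 12.

1. On day 1, count live cells in baseline wells and start methylprednisolone or vehicle. If you are held up, start by day 3.
2. Replace medium and compound on days 4, 7 and 10.
3. Keep 10 µM EdU present from day 9 to day 12, including in the day 10 feed.
4. On day 12, score EdU and count live cells across whole parallel wells with Hoechst and propidium iodide.
5. Divide the treated count by the vehicle count and, separately, by the baseline count, because labeling can rise without adding cells.

Expect roughly a quarter of treated cells to label and about a 1.5-fold gain in number.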